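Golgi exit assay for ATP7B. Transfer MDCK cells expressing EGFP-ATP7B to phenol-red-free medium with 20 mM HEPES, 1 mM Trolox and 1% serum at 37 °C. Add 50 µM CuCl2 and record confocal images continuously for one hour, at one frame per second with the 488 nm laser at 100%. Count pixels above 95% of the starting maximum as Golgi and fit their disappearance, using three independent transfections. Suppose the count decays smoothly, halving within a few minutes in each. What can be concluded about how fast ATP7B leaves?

The critical detail is the threshold at 95% of the starting maximum, combined with continuous imaging at full laser power. Even the brightest pixel drops out of the count once it dims by just 5%, and the others need less. The measurement therefore responds to any slight loss of fluorescence, whether or not ATP7B has moved.

Is bleaching large enough to do that? At one frame per second, the cells receive 180 scans in three minutes and 3,600 in the hour. A loss of only about 0.03% per frame would produce 5% dimming in those three minutes, and EGFP under full confocal power can easily bleach faster. Trolox may reduce photodamage, but will not provide that degree of protection. Bleaching pushes the count in the same direction as exit and gives a smooth decay. It would also recur in all three transfections, because they share the imaging settings. Direct quenching by copper is much less likely, since cells buffer free cytosolic copper to extremely low levels.

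No exit rate can be concluded from these data. The halving time could largely or entirely reflect bleaching. Even without bleaching, it would describe how quickly the brightest pixels lose a few percent of their signal, which is different from the time for half the ATP7B to leave.

Repeat the experiment at low laser power, taking a small z-stack every one to two minutes. Define the Golgi with a separate trans-Golgi marker, and measure background-subtracted EGFP intensity within it as a fraction of whole-cell intensity, which largely cancels uniform bleaching. Image cells without added copper, or with a copper chelator, under identical settings, and confirm the result in cells fixed at intervals without prior illumination. A copper-dependent fall in the Golgi fraction, accompanied by the appearance of peripheral vesicles, can then be fitted to estimate the net exit rate.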